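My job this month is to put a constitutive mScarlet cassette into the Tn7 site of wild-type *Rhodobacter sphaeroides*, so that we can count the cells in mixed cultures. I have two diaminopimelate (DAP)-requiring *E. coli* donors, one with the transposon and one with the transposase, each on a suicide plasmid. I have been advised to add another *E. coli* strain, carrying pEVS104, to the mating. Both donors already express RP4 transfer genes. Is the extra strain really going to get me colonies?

Yes, this conjugal helper recovers integrants in wild-type *R. sphaeroides*. With only the two donors I could get empty plates, despite their RP4 machinery, and wrongly decide that Tn7 doesn't work here. Nobody knows why the helper makes the difference. The failure is documented in one background, but guarding against it in ours costs just one culture.

I'll borrow my starting amounts from *Novosphingobium aromaticivorans*, where they work. After growing all three *E. coli* strains with 300 µM DAP, I'll adjust every culture to OD600 3 and mix 1 mL recipient, 200 µL transposase donor, 400 µL transposon donor and 400 µL DAP-requiring helper. I'll pellet at 4,000 × g, spot on antibiotic-free DAP agar and mate for 4 hours at 30°C. Then I'll resuspend in 1 mL, select for the transposon without DAP and confirm by junction PCR.

If colonies are scarce, I'll pre-express tnsABCD in the recipient from the curable plasmid pTNS++, which substantially improves on the three-strain mating. For the first attempt, the helper goes in.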